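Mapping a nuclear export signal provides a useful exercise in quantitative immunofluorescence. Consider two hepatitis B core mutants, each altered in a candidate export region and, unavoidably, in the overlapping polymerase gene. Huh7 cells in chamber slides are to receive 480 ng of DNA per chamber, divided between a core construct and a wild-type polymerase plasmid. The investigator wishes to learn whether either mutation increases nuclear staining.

Dosing for maximal complementation can understate an export defect, because added polymerase tends to shift core toward the cytoplasm. Begin below a polymerase-to-core mass ratio of 1:5. Here the ceiling is 480/6, or 80 ng, so 60 ng with 420 ng of core plasmid is suitable. The boundary is poorly defined, so also test smaller amounts and none.

Wild-type core may itself occupy the nucleus at early times or low expression. Characterize it over several doses and harvests, compare mutants under matching conditions with the same antibody, and verify similar protein levels by Western blotting.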